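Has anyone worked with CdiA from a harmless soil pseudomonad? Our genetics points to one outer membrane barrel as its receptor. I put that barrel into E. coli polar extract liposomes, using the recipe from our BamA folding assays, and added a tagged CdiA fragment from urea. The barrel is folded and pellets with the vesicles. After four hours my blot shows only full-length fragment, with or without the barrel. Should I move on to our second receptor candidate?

Dropping this candidate now could mean discarding the true receptor, because your lipid may prevent the reaction. A recipe that supports BamA's folding activity says little about CdiA, which appears to dock on its receptor and then insert itself. Even BamA-binding CdiA can stay uncleaved in polar extract with its correct receptor present.

Remake the vesicles with DMPC (14:0 PC), at about 600 lipids per barrel, and prepare empty ones alongside. Incubate about 2.5 µM receptor with 1 µM freshly diluted fragment for four hours at a steady 25 °C. Then score cleaved/(cleaved + uncleaved) on your blot.

Don't be put off by receptor-independent cleavage in a thin bilayer. For the BamA system, expect roughly a tenth cleaved in empty DMPC and most of it cleaved with receptor.

That guidance rests on one CdiA–receptor pair, so yours may differ. Follow up by varying chain length and headgroup, always with and without the barrel. If cleavage stays poor, pellet and wash with carbonate to learn whether the fragment inserts at all.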